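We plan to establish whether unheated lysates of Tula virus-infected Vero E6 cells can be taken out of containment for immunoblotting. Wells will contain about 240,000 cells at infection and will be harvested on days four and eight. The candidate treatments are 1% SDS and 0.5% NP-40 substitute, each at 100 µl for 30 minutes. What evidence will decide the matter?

NP-40 substitute will be tested first, since it leaves no detectable virus under these conditions, whereas SDS can leave monolayers infectious. Results on free virus will not count.

The endpoint will be virus growth from triplicates of the most heavily infected harvest, after lysis in our complete buffer, detergent removal, culture and further passage. A valid run requires growth from PBS-treated infected cells and from spiked, processed uninfected lysate. Any positive treated replicate will reject the protocol. Otherwise, we will seek biosafety approval and hold the lysates until it is granted.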